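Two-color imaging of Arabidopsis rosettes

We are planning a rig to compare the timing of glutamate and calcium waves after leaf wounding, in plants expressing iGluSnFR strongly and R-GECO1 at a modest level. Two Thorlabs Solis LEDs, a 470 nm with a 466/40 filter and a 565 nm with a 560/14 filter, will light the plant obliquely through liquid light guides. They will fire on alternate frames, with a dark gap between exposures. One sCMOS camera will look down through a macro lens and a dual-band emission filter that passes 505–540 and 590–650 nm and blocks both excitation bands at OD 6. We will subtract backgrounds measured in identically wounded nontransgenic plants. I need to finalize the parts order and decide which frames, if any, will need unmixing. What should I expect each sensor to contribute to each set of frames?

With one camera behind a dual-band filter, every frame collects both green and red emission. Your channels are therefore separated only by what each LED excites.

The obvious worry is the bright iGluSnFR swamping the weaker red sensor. It barely absorbs at 560 nm, so the question is whether that light path delivers any shorter wavelengths. It can, according to limited experimental evidence, though you could not tell from the parts' labels. The 565 nm LED has a secondary peak near 425 nm that can get through the 560/14 filter. Any iGluSnFR fluorescence it excites passes your green window regardless of the OD 6 blocking. I can't say how large this will be, but with strong green and modest red expression, it could dilute the calcium response and distort its onset.

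Put a 450 nm longpass on the order and mount it with the 560/14. Check it on plants carrying iGluSnFR alone, whose 565 nm frames should sit at nontransgenic background with the filter in place. Those frames should then need no unmixing.

Expect the 470 nm frames to contain iGluSnFR plus a small R-GECO1 signal, since red proteins also absorb blue light. Calibrate that fraction with plants carrying R-GECO1 alone, and subtract the scaled, clean red signal before calculating ΔF/F.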